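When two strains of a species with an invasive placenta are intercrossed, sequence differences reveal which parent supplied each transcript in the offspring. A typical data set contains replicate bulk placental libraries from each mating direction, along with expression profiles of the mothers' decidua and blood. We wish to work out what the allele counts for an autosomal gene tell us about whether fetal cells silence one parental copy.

Find out which cells made a maternally biased transcript before attributing its bias to the fetus. The following argument shows why bulk measurements cannot replace this step.

Let fetal cells use both alleles equally, and let maternal cells supply a fraction f of the gene's transcripts. The maternal share is f + (1 − f)/2, or (1 + f)/2. A strain's allele therefore has share (1 + f)/2 when it comes from the mother and (1 − f)/2 when it comes from the father. Define bias as the difference. It equals f, without any imprinting.

Now write f = c × s, where c is overall contamination and s is the gene's abundance in the adhering cells relative to the whole sample. We have not measured s. We substitute r, its abundance in genotype-matched decidua relative to that sample, estimate c by regressing bias on r for biallelic genes, and subtract c × r. What remains is:

Residual bias = c × (s − r).

For most genes s is close to r, so the genome looks corrected. But adhering cells come from the invasion boundary, a sliver of the decidua, and for their specialized genes s far exceeds r. If c = 0.05, s = 16 and r = 1, a biallelic gene retains a bias of 0.75 with no decidual enrichment.

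Apply the usual filters anyway. Require significant, replicated absolute bias of at least 0.4, reject r above 3 and blood-enriched novel genes, and retest novel maternal genes at about 0.7 using the highest c. Our hypothetical gene could survive them all. Be suspicious if survivors are more often maternal and less often near parent-specific methylation than validated genes, remembering that some imprints need no methylation.

Next, map the transcripts in situ. Maternal boundary expression leaves f unknown, regardless of accompanying trophoblast expression. Finally, eliminate f by assaying cultured trophoblast or verified fetal cells, or expose it by transferring embryos to genetically distinct mothers. Until then, withhold the gene from imprinting analyses and record its fetal bias as unknown.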